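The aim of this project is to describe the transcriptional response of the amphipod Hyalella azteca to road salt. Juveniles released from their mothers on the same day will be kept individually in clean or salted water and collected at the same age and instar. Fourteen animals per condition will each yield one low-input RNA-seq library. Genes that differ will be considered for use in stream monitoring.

The usual analysis contrasts age-matched groups directly, but if salted animals lag in the molt cycle, molting genes will masquerade as salt responses. We will therefore stage each animal using orthologs of the Daphnia premolt markers kkv and nvd1. As these are unvalidated here, we will first check that they covary and track expression clusters. Comparisons will stay within sub-stages replicated in both conditions. With phase defined as the markers' first principal component after variance stabilization, a likelihood-ratio test will compare `~ phase + salt` with `~ phase`, provided scores overlap.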